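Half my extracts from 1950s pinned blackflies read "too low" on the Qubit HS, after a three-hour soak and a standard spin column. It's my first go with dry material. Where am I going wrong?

You may be doing very little wrong, but my best bet is that the column is losing your DNA. A pinned blackfly of that age may yield only a few nanograms, much of it under 100 bp, and standard columns retain such fragments poorly. Switch to a MinElute column with an ancient DNA binding buffer, or a Monarch PCR cleanup column using the oligonucleotide protocol. Elute in about 20 µl into low-binding tubes, since the usual 100 to 200 µl can alone make a usable extract unreadable.

The next suspect is incomplete digestion, as three hours can be short for an intact fly. Try overnight at 50 to 56 °C with proteinase K and gentle mixing, and check that the specimen is submerged, because dry flies trap air and float. Test this on expendable specimens first to see how the wings and colour hold up. If failures cluster by collector or collecting event, killing or relaxing methods may be responsible, and another series is the best remedy.

Don't discard the present extracts. The Qubit HS needs roughly 0.1 to 0.2 ng in the assay tube and largely misses single-stranded DNA, so "too low" doesn't mean empty. If you measured 1 µl and have plenty of volume, reread a couple using 10 µl. The more useful test is to build libraries from two low extracts, one measurable extract and a blank, then compare them by qPCR. If the low ones come up well ahead of the blank and show inserts on a trace, sequence them shallowly to check for blackfly reads. A single-stranded library method is the best fallback at these inputs.

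To locate the loss, digest a few spare flies overnight and split each lysate between the old and new purification methods, using equal elution volumes. Improvement in both implicates digestion or dilution, while improvement only with the new method implicates the column. Your already soaked flies may also release more DNA in a second digest.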